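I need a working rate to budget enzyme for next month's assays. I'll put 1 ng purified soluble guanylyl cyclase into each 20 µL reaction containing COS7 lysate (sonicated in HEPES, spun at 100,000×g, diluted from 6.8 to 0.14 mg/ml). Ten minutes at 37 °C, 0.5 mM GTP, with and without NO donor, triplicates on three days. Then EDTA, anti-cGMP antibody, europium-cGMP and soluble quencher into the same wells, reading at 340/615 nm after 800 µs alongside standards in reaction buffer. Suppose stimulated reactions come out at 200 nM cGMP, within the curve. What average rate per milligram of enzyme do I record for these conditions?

I'll follow the enzyme through its ten minutes. It meets NO and 10 nmol of GTP, and leaves 200 nM cGMP in 20 µL, which is 4 pmol. That uses just 0.04% of its substrate. The lysate also consumes GTP, but with at most 2.8 µg of protein per well, it should leave plenty.

Each new cGMP molecule then waits about five minutes, on average, among soluble COS7 phosphodiesterases, with no inhibitor listed. Could much disappear? If I allow roughly 10 to 100 pmol/min/mg at 1 µM cGMP, lysate at 0.14 mg/ml clears about 0.1 to 1.4% per minute. That loses a few percent overall, too little to alter a budget. Undiluted lysate could matter, but this is diluted nearly fiftyfold. EDTA then ties up the magnesium that both cyclase and phosphodiesterases need, so the product should hold steady while awaiting the read.

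I also wonder whether the cyclase stays fully stimulated, since NO can decay and the enzyme can desensitise. That would matter for a maximal initial rate, but an average over these same ten minutes already includes any slowing, and next month's reactions should experience the same thing.

So I divide 4 pmol by ten minutes and by 0.000001 mg of cyclase. I would record 400 nmol cGMP/min/mg, or 0.4 µmol/min/mg, as the average NO-stimulated rate in this diluted lysate at 37 °C and 0.5 mM GTP, and budget 1 ng per reaction for about 4 pmol of product.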